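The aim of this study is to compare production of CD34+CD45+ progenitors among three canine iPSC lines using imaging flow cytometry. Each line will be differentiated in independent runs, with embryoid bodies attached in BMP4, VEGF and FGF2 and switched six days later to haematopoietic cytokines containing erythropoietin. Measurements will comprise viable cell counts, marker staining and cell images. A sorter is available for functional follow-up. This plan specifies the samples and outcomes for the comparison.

**Sampling.** Attachment will define day 0, with aggregation on day −1. The primary time point will be day 7, and separate wells will be taken daily across days 5–9. The target population is expected on days 6–7, coinciding with the cytokine switch, and can disappear by day 9. A conventional endpoint near day 12 could therefore score every line as a failure. Floating cell abundance will not trigger collection, because it goes on rising as cultures turn erythroid.

**Handling.** The date of the first round cells will be logged, with harvest anticipated about one day later. Cells suspended in the spent day 6 medium will be returned to their wells. Floating and gently dissociated adherent fractions will be measured separately, since the better source is unknown.

**Outcome.** Only live, single cells bearing both markers will count. This excludes CD34-only endothelial-like cells and CD45-only differentiated cells. Yield will equal the viable count per well multiplied by the double-positive proportion, summed over the two fractions. Each line's day 7 yield will be reported with its full daily curve, so that a shifted peak is not mistaken for poor output.

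**Follow-up.** Platings will be staggered to provide day 6, 7 and 8 cultures for one sorting session. Fractions will be pooled unless the time course supports using one, and low numbers will be remedied with additional wells. Sorted cells will be grown in methylcellulose for 14 days and scored for erythroid, macrophage and mixed colonies. Mainly small erythroid colonies would be consistent with primitive-like progenitors. No claim of definitive stem cell identity will be made.

**Limitations.** The expected window rests on one protocol and apparently one line. Sampling will be extended if a peak falls at either edge. The window will be remapped if stromal cells are introduced, erythropoietin is omitted, or Wnt activation and Activin inhibition are adopted.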